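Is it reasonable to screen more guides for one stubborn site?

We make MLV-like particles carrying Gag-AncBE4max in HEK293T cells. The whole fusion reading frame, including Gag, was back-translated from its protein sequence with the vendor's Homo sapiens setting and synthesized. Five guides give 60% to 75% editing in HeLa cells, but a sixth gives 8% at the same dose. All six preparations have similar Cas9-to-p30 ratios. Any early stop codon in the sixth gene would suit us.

Best answer: Yes, screen more guides. Editor supply deserves suspicion when a fusion retains native MLV Gag codons, which can limit packaging even if the editor expresses well alone. Your Gag was already synthesized with human codons, so that cause is absent, and comparably loaded particles edit five other sites well. Choose several guides that place a suitable cytosine in the editing window, preferably without a G immediately before it. Package them as usual and compare them at equal doses, with one successful guide as a positive control.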